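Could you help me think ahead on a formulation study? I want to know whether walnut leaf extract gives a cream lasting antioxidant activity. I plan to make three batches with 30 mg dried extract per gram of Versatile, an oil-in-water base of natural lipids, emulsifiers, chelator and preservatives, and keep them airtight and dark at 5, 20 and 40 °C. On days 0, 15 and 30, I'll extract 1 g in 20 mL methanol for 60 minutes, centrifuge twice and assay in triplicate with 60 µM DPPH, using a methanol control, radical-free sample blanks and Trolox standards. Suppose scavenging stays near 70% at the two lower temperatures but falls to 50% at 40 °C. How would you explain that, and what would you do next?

DPPH fades when something donates electrons or hydrogen atoms to it, so I first ask what the methanol pulls out of this cream. Walnut leaf supplies plenty of caffeoylquinic acids and quercetin glycosides, which scavenge well and degrade faster when warm. An airtight jar still contains water and some oxygen.

Could the base be supplying the activity? Neither the methanol control nor the radical-free blanks would reveal that. However, ordinary lipids, emulsifiers, chelators and preservatives react weakly with DPPH, leaving tocopherol or a similar stabiliser as the credible contributor. As a rough estimate, 0.1% tocopherol would provide 2 µmol of Trolox equivalents per gram of cream, whereas 30 mg of a phenolic-rich extract should provide a few tens. Falling from 70% to 50% means losing nearly 30% of the response, so even complete loss of that tocopherol would be unlikely to explain it.

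I also wonder whether the steady 70% is an assay ceiling hiding losses. The methanol extract contains up to 1.5 mg of leaf extract per mL, enough to exhaust 60 µM DPPH if the aliquot is generous. But with sample colour subtracted, exhaustion usually reads around 90% or more, so 70% should still be responsive. Finally, heat could separate the emulsion and make sampling uneven, though a shift this large would probably be visible, and mixing before sampling deals with it.

I would read the result as mainly extract-derived activity that holds for 30 days at 5 and 20 °C, with heat-accelerated loss of phenolics at 40 °C. Next I would express it as Trolox equivalents within the linear range and check by HPLC whether the main phenolics fall in parallel. I would then extend storage to three to six months, following pH and emulsion appearance and including plain base to quantify its probably small share. Meanwhile, I would store the cream at or below 20 °C.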